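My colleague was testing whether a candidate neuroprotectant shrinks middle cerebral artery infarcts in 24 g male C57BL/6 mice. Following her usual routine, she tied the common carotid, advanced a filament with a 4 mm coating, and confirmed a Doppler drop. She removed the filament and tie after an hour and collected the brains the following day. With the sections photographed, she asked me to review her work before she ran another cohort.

Her carotid tie is the main problem. Many C57BL/6 mice depend on that vessel to feed the posterior cerebral artery, so closing it can add hippocampal and thalamic infarcts. Affected lesions roughly double, which could obscure a drug effect.

Next time, she should insert through the external carotid stump, keep the common carotid open, and temporarily tie the pterygopalatine artery to limit collateral flow. She also needs a 1.5 mm coating, since hers can obstruct the posterior artery's origin.

Findings differ between laboratories, so she should compare posterior sections from her existing brains with those from a pilot done this way.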